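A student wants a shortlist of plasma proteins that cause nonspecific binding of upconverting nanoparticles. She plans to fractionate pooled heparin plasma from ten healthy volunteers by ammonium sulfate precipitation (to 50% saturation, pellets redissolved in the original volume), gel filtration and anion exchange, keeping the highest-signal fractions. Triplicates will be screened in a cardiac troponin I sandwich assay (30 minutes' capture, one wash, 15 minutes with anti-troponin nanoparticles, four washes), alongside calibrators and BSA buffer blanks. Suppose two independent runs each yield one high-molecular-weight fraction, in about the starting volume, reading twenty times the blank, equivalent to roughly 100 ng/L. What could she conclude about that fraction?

Let's first ask whether we could be purifying real troponin. Healthy donors typically carry roughly 1 to 5 ng/L. Our fraction ends up in about the starting volume, so even perfect recovery gives only that concentration, and three separation steps will lose some. Against an apparent 100 ng/L, we are short by at least twentyfold to a hundredfold. Removing other proteins raises purity, but cannot supply the missing troponin.

Could one donor have antibody-bound macrotroponin, which would run large? After tenfold pooling, that person would need about 1,000 ng/L with perfect recovery, or several thousand with realistic losses. That is possible but unlikely in a healthy volunteer.

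Now we set that beside the potential interferents. Our signal corresponds to about 4 pM troponin, whereas large proteins such as IgM, C1q and fibronectin circulate at roughly 0.1 to 1 µM. A minute proportion surviving the first wash and binding nanoparticles would suffice. Precipitation might also create sticky aggregates, and would do so in both runs, so the fraction's activity need not match its contribution in untreated plasma.

We can reasonably conclude that the fraction reproducibly contains large proteins or complexes causing troponin-independent binding in this assay, and that it is a sound source for her shortlist. She should identify its components by mass spectrometry, comparing neighbouring inactive fractions, then test candidates by depletion or add-back. Those tests would establish which protein is responsible, while unconjugated particles would help show whether it binds the particle surface or the antibodies.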